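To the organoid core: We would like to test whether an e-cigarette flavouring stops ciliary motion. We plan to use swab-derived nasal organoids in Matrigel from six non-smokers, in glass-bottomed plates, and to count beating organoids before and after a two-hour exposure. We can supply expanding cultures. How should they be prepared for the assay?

Reply: Your assay needs movement on a surface that faces the interior of a cell cluster. When such a cluster is packed solid, moving projections probably have nowhere to develop, however suitable the medium.

Nasal organoids, unlike lung ones, often finish expansion in that state. Differentiated immediately, they could give you so little baseline beating that a harmful flavouring would appear to do nothing.

We suggest enlarging the lumens beforehand. Expand for about ten days, then give four days of growth-factor-free Advanced DMEM/F-12 with just HEPES, GlutaMAX and penicillin/streptomycin at 1% each, renewing it after two. Experience differs between laboratories, so photograph a pilot plate before and after to verify that lumens become larger and more frequent. Follow with complete PneumaCult-ALI and 10 µM DAPT, renewed every second day. Expect cilia 6–10 days later, and confirm widespread beating before adding any flavouring.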